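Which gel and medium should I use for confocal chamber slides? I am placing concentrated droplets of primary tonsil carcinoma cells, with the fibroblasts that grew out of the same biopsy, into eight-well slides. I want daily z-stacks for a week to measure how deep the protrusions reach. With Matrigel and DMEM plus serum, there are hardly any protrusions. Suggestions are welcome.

Best answer: Stay with straight Matrigel, at 4 mg/mL, and change what you feed. Use half complete Endothelial Cell Growth Medium 2 and half filtered medium from cancer-associated fibroblast cultures to bring out invasion. People will suggest mixing in collagen I, but crowded fibroblasts haul on it and can tear the gel down within five days or so, leaving your later depths meaningless. The recipe is not validated for chamber slides, so try one untreated slide for the full week and check that the gel holds its height and edges.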